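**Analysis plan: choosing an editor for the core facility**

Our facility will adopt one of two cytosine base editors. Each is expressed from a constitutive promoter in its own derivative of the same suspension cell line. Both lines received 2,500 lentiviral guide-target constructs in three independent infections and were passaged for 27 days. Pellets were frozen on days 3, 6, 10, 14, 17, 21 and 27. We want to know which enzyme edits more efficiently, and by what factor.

The comparison depends chiefly on which pellets represent each enzyme. From about three weeks onward, edited cells can lose ground and replicate cultures can move apart, even at ample coverage. A growth cost of the editor is suspected but not established. If the lines decline unequally, an endpoint ratio could favor the weaker enzyme.

We will therefore sequence every pellet and analyze guides reaching 100 reads in all of them. Separately for each editor, we will track average C-to-T conversion at positions 4–8, replicate correlation by position, and correlation between dates.

The provisional comparison period is days 10–17. Because it has not been established across cell lines, we will confirm that both editors are near their maxima and reproducible throughout it. We will extend it only while both conversion and agreement hold.

For each infection, guide and position, efficiency will equal edited reads summed over the period / (total reads summed over the period × correctly paired fraction). Joint guide and target sequencing of the earliest pellets will supply that fraction, which corrects for recombination.

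After reviewing replicate correlations and mean squared differences, we will report the ratio of mean efficiencies, counting three replicates per editor.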